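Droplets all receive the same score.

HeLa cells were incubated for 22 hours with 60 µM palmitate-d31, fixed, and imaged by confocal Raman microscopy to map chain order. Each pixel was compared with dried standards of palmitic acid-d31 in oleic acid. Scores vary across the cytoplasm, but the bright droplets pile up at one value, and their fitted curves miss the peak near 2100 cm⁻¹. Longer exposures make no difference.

Suspect the standards. Palmitate loading can order droplet chains, producing a band shape that adjusting the palmitic/oleic ratio does not recover. Replace the acids with dried phospholipid films containing zero to eight parts DOPC per part DPPC-d62. Verify that each film is uniform, then refit. This series accounts for almost the full cellular range, with cytoplasm usually around 2–4 and loaded droplets near zero. Droplets may therefore still cluster, but their curves should fit much better. Where a peak lies at lower wavenumber than DPPC-d62 alone, report it as beyond the calibration.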